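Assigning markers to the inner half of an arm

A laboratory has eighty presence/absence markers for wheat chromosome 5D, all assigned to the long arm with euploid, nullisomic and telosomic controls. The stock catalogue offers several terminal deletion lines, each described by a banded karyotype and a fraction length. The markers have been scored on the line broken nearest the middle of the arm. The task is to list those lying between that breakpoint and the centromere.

Amplification shows that a line contains a sequence, but does not show where that sequence originally lay. A broken chromosome can carry a reattached distal fragment too small to see by banding, as wheat 4AL-13 does. Repeat extractions reproduce the misleading result, and one distal control marker will usually miss the fragment. Placement therefore requires a panel.

1. Add at least two independent lines with more distal breakpoints, including one just beyond the boundary. Testing only a larger deletion cannot expose the fragment.
2. Tabulate markers against lines. Anything retained by a larger deletion should be retained by every smaller one. Reorder the lines to minimize violations, even if this contradicts the catalogue.
3. Call a marker proximal only when the boundary line and all less deleted lines are positive. Call it distal when the boundary line is negative and the series is consistent.
4. Place markers present in the boundary line but absent from smaller deletions using the other lines. Retest isolated exceptions. Many markers sharing an exception indicate a rearrangement and need their own bin.

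Check placements against an assembly or genetic map before choosing flanking markers.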